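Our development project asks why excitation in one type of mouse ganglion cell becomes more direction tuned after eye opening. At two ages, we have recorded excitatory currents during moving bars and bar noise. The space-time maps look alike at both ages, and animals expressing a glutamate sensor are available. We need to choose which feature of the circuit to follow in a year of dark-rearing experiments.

Base the choice on space-time maps of individual inputs at both ages. Similar whole-cell maps do not show that inputs are unchanged, because each bar recruits many overlapping terminals, even under voltage clamp. Gradients in size, orientation or surround can stay hidden while supplying nearly as much tuning as kinetics can.

1. Find each cell's preferred direction, which defines the axis for all comparisons.
2. Image glutamate across its dendrites in terminal-sized regions, because merging sites inflates width. Check with motion that each is untuned, since tuned inputs need their own motion analysis.
3. Show independent black or white 20 µm bars perpendicular to the axis, updating every 20–200 ms as pilot responses dictate. Continue until split halves agree, and add orientations to separate size from elongation.
4. Average each site's responses by bar position in 20 ms bins. Extract central kinetics, half-maximum width at the response peak, and surround strength, extent and timing from the flanks. This step matters most, because timing alone would miss the spatial candidates again.
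5. Regress each property on position, age and their interaction. Group by cell and animal, since neighboring sites are not independent.
6. Cross-check with flashes and motion to distinguish mechanisms. From preferred entry to exit, a kinetic mechanism runs from slow to fast. A size mechanism gives growing fields and lengthening motion responses despite matching flash kinetics. An orientation mechanism turns long axes from perpendicular to parallel. Surround gradients can run either way.
7. Test the summed fits on held-out motion at several speeds. Calculate ΣR(θ)cos(θ)/ΣR(θ), where R is peak response and θ is angle from preferred.
8. Equalize each property in turn, and follow the one whose removal best erases the age difference.

These mechanisms come from optimized models, and their prevalence and detectability in tissue are unknown. Confirm repeatable gradients before committing the year.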